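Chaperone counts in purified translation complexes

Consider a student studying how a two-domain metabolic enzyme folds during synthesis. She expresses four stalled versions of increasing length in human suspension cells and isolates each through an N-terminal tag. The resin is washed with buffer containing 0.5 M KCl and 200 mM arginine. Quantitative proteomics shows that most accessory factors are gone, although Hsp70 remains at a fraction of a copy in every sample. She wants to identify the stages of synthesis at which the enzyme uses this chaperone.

The proteins in such an eluate reflect both what survived purification and what bound during it. Concentrated salt with arginine removes chaperones, but it can also detach the 40S subunit, leaving peptidyl-tRNA on the 60S. Former intersubunit contacts may become flexible enough for Hsp70 to treat them as unfolded protein. Reading the residue as the remains of a larger chain-bound pool can therefore assign the enzyme a partner that is actually on the ribosome.

First identify the particle. Calculate occupancy as a protein's intensity-based absolute quantification (iBAQ) value divided by the mean iBAQ of the large-subunit proteins. The nascent enzyme should be close to one. Scarce small-subunit proteins and the presence of eIF6, a binder of free 60S, signal an open interface.

Next compare identically prepared lengths covering unfolded and folded states. A chaperone on the chain should generally rise and fall as its sites appear and disappear. One that stays level alongside eIF6 probably recognizes a shared feature, such as the ribosome or tag.

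The most informative step is to map contacts. Transfer the complexes to arginine-free HEPES buffer containing magnesium and 100 mM KCl, then react them with 1 mM DSBU at 25 °C for one hour. Include all ribosomal proteins, co-purifying factors and the enzyme in the mass spectrometry search. For each link, distinguish tunnel-exit sites from interface sites such as eL24, and note whether Hsp70 contributes its substrate-binding domain or lid, which suggests a substrate-like grip. Verify that the enzyme forms other links, for instance to uL29, before giving weight to missing ones.

Level occupancy with exclusively ribosomal contacts is reported as probable background. Varying occupancy with direct chain contacts supports real binding.

The mechanism is inferred, has a narrow experimental basis and may not extend to intact 80S particles. Crosslinking can also miss interactions, so engagement in cells must be tested by milder isolation or in-cell measurement.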